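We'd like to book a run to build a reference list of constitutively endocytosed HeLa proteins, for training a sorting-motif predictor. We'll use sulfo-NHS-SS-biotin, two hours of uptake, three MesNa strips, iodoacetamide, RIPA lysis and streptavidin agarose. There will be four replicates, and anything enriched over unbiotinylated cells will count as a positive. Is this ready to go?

Your positives are defined by keeping a tag through a clearing step, while your blank never had the tag. A blank like that can't reveal incomplete clearing, so anything missed is scored as real.

Unbiotinylated cells will identify proteins that stick to agarose. Surface proteins whose biotin survives MesNa will still be enriched over them, and your predictor could end up learning from abundant proteins that barely internalize. A 2% residual contributes only about a tenth of the signal at 15% uptake, but half at 2% uptake.

Before booking, please measure uptake and the label remaining on never-warmed, stripped cells, each against an unstripped total. Experience is mixed: some labs leave about 2% on HeLa and others under 0.1%, so you may have little to correct.

If it is enough to affect your calls, insert a cold, 30-minute incubation of the intact cells with 25–50 µg/mL free streptavidin after the iodoacetamide. Check that it spares internal staining, and wash five times before adding RIPA. Either way, include matching never-warmed samples, processed identically. We'll subtract their areas for every peptide and leave proteins near that background out of your positives.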